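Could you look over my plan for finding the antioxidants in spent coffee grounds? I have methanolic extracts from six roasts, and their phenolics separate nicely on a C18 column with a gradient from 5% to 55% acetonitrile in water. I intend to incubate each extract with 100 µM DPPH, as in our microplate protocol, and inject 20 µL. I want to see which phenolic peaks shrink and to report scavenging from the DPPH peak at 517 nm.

A quick run would credit your coffee with scavenging done by the separation. Water-rich reversed-phase gradients reduce DPPH to DPPH-H during the run. At 100 µM, even your control will probably lack a radical peak, and a 5% start can erase as much as 1 mM.

Set the concentration before spending any extract. Inject DPPH alone in methanol from 0.5 to 3 mM, in 0.5 mM steps, using your gradient, 20 µL injections and acid-free eluents. Divide the radical area at 517 nm by the area of the earlier DPPH-H peak at 330 nm. Plot this ratio against concentration, and work above the point where it levels off, provided the detector is not saturated. Try 2.5 mM first, but let your plot decide, since that figure rests on one column.

To reach 2.5 mM, mix five volumes of 3 mM DPPH with one of extract, substituting methanol in the control. Report inhibition as 100 × (control area − sample area)/control area, and dilute any extract that pushes the radical below your calibrated range.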